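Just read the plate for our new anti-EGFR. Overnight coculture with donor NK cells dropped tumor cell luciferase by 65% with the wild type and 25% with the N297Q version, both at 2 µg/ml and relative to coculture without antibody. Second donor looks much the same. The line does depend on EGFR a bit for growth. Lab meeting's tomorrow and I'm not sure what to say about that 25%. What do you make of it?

The 25% could be residual ADCC, direct EGFR blockade or both, so don't subtract it as background. Losing the Fc glycan greatly weakens CD16 binding, but primary NK cells are sensitive enough that deglycosylated IgG1 can still drive killing of antigen-rich targets at doses like yours. Your N297Q may do the same, though that needs checking. It also still binds EGFR, and in a partly EGFR-dependent line, slower growth or lower reporter expression can reduce luciferase overnight without any killing. Similar results with two donors fit either.

The quickest test is to titrate both antibodies on tumor cells with and without NK cells, alongside no-antibody and isotype controls. Wild type is probably saturated at 2 µg/ml, which can hide a large potency gap. If both give about 25% without NK cells, blockade explains it. If today's plate has antibody-only wells, check them tonight.

Should the N297Q effect need NK cells, suspect residual Fc activity, though blockade may also sensitize the targets to natural killing. CD16 blockade or a F(ab')2 fragment would separate those, and a four-hour death assay would help distinguish killing from slowed growth. If it is Fc-dependent, check the prep for wild-type contamination, since even under 1% could do this.

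Tomorrow I'd say: "Wild type reduced the signal by 65% versus 25% for N297Q, with similar results in two donors, supporting substantial Fc-dependent activity. The remainder could be residual ADCC or direct EGFR inhibition, which we'll test by titrating with and without NK cells." Label the axis as reduction in luciferase signal, and avoid calling the 40-point gap percent ADCC, since N297Q may not be silent and the effects needn't add.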